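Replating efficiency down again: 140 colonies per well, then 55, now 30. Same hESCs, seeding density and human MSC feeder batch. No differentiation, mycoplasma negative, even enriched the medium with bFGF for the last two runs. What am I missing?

I'd suspect the extra bFGF first, since both poor runs had it. On human MSC feeders, which make their own, even 4 ng/ml can reduce single-cell attachment and survival enough to halve colony numbers. Drop the extra now and test omitting it entirely, as sensitivity varies by line.

The continued fall could also mean something is deteriorating:

1. If you're expanding the MSCs between runs, they may be senescing. Look for large, flat cells and slower growth. Thaw an early vial, ideally passage 3 to 5, count viable cells, and use them within a couple of days of inactivation. If each run uses a fresh vial frozen at the same passage, this drops down the list.
2. A reagent may be ageing. Replace the medium and serum replacement, and thaw fresh Y-27632, using 10 µM for the first 24 hours. If you don't use it already, start now.
3. The harvest may have drifted. Overgrown cultures and longer digestion both reduce survival, so collect at about 70% confluence, pipette gently and check viability before seeding.

To separate these, split one hESC suspension across zero, original and enriched bFGF in triplicate, keeping those levels throughout. Alongside, compare current and early-passage feeders, each with old and fresh reagents, at your original level. Look at 24 hours, then count colonies and check for differentiation around day seven. Early losses suggest harvest damage or attachment trouble, whereas later stalling suggests poor support, though bFGF can cause both.

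If all conditions stay poor despite a careful harvest, thaw earlier hESCs and compare them alongside. If young feeders rescue them, bank plenty of inactivated single-use vials at that passage.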